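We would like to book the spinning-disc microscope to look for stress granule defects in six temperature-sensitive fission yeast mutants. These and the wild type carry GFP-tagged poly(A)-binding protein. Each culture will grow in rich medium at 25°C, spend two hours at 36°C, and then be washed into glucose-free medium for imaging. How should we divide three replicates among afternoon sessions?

Your timetable depends on a baseline strain that will already have had a long exposure to something biologically active. If preparation nudges a control towards the defect being sought, real defects look smaller. Cell clones used as gene-editing controls raise the same concern: they can emerge from selection low in the target protein, which may blunt their contrast with a knockout.

Your heated wild type is the equivalent of those clones, and you have no counterpart of the untouched parental line. You could spend every session collecting false negatives.

In budding yeast, an hour at 37°C can itself suppress glucose-deprivation granules, so about 10 minutes in prewarmed medium, or an hour at 33°C, is preferable. For fission yeast this is only a suspicion, and those timings may not transfer.

Please book a pilot session first. Hold wild type at 36°C for 0, 10, 20, 30, 60 and 120 minutes, then score at least 100 fed and 100 starved cells for each. Accept only holds where the starved-minus-fed percentage stays near its unshifted value. If it falls, reduce the heat and keep starvation fixed. Once you have checked that an acceptable hold inactivates your proteins, book one session per replicate, each including unshifted cells.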